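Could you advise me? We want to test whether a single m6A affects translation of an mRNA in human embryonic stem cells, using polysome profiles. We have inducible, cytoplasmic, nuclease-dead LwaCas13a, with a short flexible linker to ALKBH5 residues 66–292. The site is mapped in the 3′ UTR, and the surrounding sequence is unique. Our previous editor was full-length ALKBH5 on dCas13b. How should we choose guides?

Most people would first worry about Cas13 cutting the message, but yours is nuclease-dead.

I would think more about the change of tool. Experience with one version becomes a sense of what is normal, and leads us to expect the same from a version built differently. Pharmacologists meet this when a respiration-blocking dose from human cancer cells only partly blocks mouse melanoma cells, possibly because the drug's binding site differs.

Your old editor reportedly works up to about 3 kb from its guide, so habits formed on it will overstate how freely you can place the new one. The isolated domain has a very narrow window, perhaps owing to weaker general RNA binding. A neighbouring guide could leave the mark intact, and you would read unchanged polysomes as showing that it has no function.

Put the spacer directly over the methylated adenosine, even though ALKBH5 prefers single-stranded RNA. Nobody knows how it reaches a covered base, and the boundary is only lightly mapped, but overlap works where a 3-nt gap fails. Number the adenosine 0 and use the reverse complement of −14 to +13. Add one or two other overlapping 28-nt windows, since the best position is unsettled. Induce for about 24 hours and choose by SELECT, where more product means less methylation. Then profile that guide with both the active and the inactive H204A fusion, alongside a non-targeting control.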